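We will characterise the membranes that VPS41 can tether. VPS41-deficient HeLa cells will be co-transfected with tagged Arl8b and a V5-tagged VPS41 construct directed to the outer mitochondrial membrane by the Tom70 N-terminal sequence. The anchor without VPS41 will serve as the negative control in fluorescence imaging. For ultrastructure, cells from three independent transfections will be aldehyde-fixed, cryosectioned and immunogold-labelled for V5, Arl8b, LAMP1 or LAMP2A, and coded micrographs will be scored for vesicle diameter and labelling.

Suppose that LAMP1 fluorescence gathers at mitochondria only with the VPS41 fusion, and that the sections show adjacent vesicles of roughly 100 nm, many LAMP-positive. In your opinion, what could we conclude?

You could conclude that, in cells expressing tagged Arl8b, VPS41 placed on mitochondria is sufficient to recruit small LAMP-positive vesicles. This would be good evidence that these are among the membranes it can tether.

The strength of the design is that mitochondria do not normally collect such vesicles. The anchor-only control shares the Arl8b expression, the transfection and the insertion of a foreign protein into the outer membrane, so the difference in LAMP1 distribution can be assigned to VPS41. Electron microscopy then shows what fluorescence cannot resolve. At roughly 100 nm, the vesicles are much smaller than typical late endosomes and lysosomes and fit the description of LAMP transport carriers. Glancing sections through larger organelles can give small profiles, but these would come with many large ones.

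The anchor-only control is used only for fluorescence, so one might ask whether the vesicles in the sections lie beside mitochondria by chance. That is unlikely to explain the result, because the fluorescence already establishes VPS41-dependent accumulation, and V5 labelling identifies the mitochondria carrying the fusion. Coded scoring across three transfections also guards against favouring striking examples. Unlabelled vesicles are expected, since immunogold detects only a fraction of the antigen.

The claim concerns recruitment in cells, which may involve partners such as other HOPS subunits. Arl8b label on the vesicles would be consistent with it providing the link to VPS41.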